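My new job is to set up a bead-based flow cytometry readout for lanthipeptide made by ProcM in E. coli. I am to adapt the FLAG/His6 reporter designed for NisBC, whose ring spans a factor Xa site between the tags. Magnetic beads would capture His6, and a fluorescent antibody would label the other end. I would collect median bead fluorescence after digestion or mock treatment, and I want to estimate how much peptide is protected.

The routine approach would be to change the leader to ProcA and buy a fluorescent anti-FLAG antibody, but that would leave me with no protected peptide to measure. ProcM makes no resistant product from this FLAG reporter. The failure occurs in the cells, before any bead is involved, so a brighter dye or a different instrument won't rescue it.

I should encode HA where FLAG sits and keep His6 for the beads. With that change, ProcM gives detectable resistance, even if some of the peptide stays linear.

I will load beads with peptide from cultures grown with and without ProcM, then split each batch for factor Xa or mock treatment. After washing and staining, I will subtract the fluorescence of stained empty beads and check that the mock samples are bright. Percent resistance is then 100 times the digested median divided by the mock median, and any excess over the enzyme-free sample reflects the ring. I am putting the HA construct and a fluorescent anti-HA antibody on the purchase request.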